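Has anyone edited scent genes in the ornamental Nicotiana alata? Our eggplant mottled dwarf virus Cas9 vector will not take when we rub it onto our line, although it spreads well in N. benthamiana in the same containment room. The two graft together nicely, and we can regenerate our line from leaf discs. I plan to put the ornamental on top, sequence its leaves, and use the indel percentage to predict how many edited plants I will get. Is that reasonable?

Try your ornamental as the rootstock too. Graft healthy N. benthamiana on top, heal for seven days, and inoculate the scion. Despite what source-sink reasoning predicts, tobacco edits roughly three times better underneath, probably through wider infection. That may not carry over to your species, so set up both orientations and choose by indel frequency in its young symptomatic leaves. Then provisionally halve that frequency to predict edited plants, because infected cells seem to regenerate poorly. With leaves at 40%, ten edited plants would need about 50 regenerants, plus spares.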